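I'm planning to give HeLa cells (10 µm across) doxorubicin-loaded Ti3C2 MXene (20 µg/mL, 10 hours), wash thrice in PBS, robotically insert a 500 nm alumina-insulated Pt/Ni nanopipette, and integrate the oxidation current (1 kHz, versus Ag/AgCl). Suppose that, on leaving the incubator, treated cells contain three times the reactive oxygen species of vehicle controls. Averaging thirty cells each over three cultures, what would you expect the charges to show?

I'd expect clearly larger charges from treated cells, approaching three times the controls, with any shared background pulling the ratio down somewhat. Charge scales with the amount oxidized, and internalized doxorubicin and MXene survive the washes, so ROS production should continue while you record. Could the puncture itself produce the difference? It can cause a brief transient, but the tip is only a twentieth of the cell's width, and the robot inserts it the same way in both groups. To mimic your effect, that transient would have to be both large and selective for treated cells, which there's little reason to expect. Your replication should comfortably resolve the increase.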